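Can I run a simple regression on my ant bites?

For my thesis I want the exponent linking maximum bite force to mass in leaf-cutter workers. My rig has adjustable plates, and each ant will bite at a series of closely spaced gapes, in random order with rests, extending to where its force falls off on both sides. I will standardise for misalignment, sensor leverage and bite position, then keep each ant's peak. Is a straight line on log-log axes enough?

Yes, regress log peak force on log body mass, with one point per ant, and read the exponent from the slope. The model is log F = a + b·log m. Compare the confidence interval for b with 2/3, the value expected if ants keep the same shape and muscle stress as they get bigger.

You would need more if everyone bit at a single plate spacing. In that arrangement, large workers of at least one leaf-cutter species bite at narrower opening angles than small workers. Because force depends on angle, readings can then represent different fractions of each animal's maximum. You would have to divide by a modelled fraction, and check whether assuming a shared or a size-specific optimum changed the answer.

Your series of gapes passes through every ant's own peak, so you measure the very quantity that such a correction estimates. The fraction is already one. Whether small and large workers peak at the same angle makes no difference to your slope, because each is taken at its own best opening.

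Fit the line as planned, and report that one exponent with its interval.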